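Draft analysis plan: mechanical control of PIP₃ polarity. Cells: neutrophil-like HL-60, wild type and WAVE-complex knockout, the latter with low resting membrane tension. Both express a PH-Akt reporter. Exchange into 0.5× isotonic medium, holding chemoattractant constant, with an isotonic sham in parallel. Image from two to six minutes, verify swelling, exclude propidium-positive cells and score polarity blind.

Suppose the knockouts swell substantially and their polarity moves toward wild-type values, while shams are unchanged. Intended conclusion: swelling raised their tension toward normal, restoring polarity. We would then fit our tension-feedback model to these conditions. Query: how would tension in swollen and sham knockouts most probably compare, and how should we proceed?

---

How much membrane does this swelling demand? Halving osmolarity can at most double the volume. Part of the cell is osmotically inactive, and volume regulation starts within minutes. So I expect a gain nearer 30 to 70 percent. For a sphere, that needs about 20 to 40 percent more apparent area.

Would that pull the bilayer taut? Neutrophils store enough membrane in folds to roughly double their apparent area. Wild-type cells spend some of that on protrusions. The knockouts lack normal lamellipodia, and their low tension suggests plenty of slack. They could swell visibly while only unfolding spare membrane. Unfolding has some cost, but I see no reason it should restore normal tension.

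Could the polarity rescue be false? The sham covers handling, and chemoattractant is constant. Propidium exclusion and blind scoring make damage and bias unlikely. I would believe the rescue. But none of those checks measures tension.

What else could restore polarity? Water entry dilutes the cytoplasm and can lift membrane from the cortex. That favors blebs, which let a cell protrude without WAVE. Such protrusions could organize PIP₃ while tension stays low. The model would then be fitted to a rise that never happened.

I expect swollen knockouts to have tension close to sham knockouts, and still below wild type. I am moderately confident, since their membrane reserve is my estimate and labs report mixed results on whether swelling raises tension. I would hold the fit and measure tether forces in both genotypes, swollen and sham, within the same two to six minutes. I would also record blebbing during those pulls, because tethers from blebs lack the contribution of cortical attachment. Unless tension measurably rises, I would conclude only that swelling restores polarity.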